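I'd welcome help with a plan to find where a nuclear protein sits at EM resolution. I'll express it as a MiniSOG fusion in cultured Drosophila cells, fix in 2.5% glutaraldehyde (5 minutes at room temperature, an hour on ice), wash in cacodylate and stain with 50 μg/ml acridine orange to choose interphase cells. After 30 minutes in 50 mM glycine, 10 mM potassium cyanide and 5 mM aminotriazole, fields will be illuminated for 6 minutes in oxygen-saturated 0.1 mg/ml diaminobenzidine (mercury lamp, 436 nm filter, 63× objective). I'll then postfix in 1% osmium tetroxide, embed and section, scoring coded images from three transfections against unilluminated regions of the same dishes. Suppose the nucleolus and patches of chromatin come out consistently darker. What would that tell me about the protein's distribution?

MiniSOG generates singlet oxygen under blue light, polymerizing diaminobenzidine into a deposit that binds osmium. Acridine orange is also a photosensitizer, absorbs at 436 nm and binds DNA and RNA, so it will deposit diaminobenzidine on chromatin and the RNA-rich nucleolus. Your blocking step suppresses aldehyde and haem-enzyme background but won't prevent this, and unilluminated regions lack both light-driven reactions.

The darkening therefore cannot locate your protein, because you would expect it without any MiniSOG. Omit acridine orange and choose interphase cells by phase contrast or DIC. Then compare with identically illuminated untransfected cells, and attribute only the additional staining in expressing cells to the fusion.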